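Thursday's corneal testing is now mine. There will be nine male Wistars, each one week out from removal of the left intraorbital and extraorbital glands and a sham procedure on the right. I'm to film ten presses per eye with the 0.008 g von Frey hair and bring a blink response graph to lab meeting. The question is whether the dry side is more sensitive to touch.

Each data point comes from a hair landing, pressing and lifting, so the eye can blink under the load or just after it goes. At one week, those two moments tell different stories. The dry eye blinks less than sham under load but often blinks at lift-off, which sham eyes rarely do. If I tick any blink, my graph will suggest hypersensitivity and hide the fall during pressure.

So I'll mark both moments for every press, with an unchanging hold and release window. A practice clip showing the tip and lids might help me fix those. The graph needs three percentages per eye: presses with a pressure blink, with a release blink, and with either, counted once. I'll also check release blinks against equally long stretches of untouched footage, because dry eyes blink more at rest.

I can't call the release blinks pain or artifact, since their cause is unknown, and neither score is established as the real sensitivity. If the pressure and pooled comparisons agree, I'll state my rule. If they split, as I expect, I'll show both and say that the pooled score alone doesn't establish hypersensitivity.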